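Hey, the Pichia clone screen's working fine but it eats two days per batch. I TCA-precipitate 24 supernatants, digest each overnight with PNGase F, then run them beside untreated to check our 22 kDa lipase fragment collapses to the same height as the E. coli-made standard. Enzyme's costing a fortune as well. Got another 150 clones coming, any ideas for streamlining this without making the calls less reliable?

I'd switch to Endo H and drop both the TCA step and the overnight incubation. Standard Pichia strains make high-mannose N-glycans, which Endo H removes, usually at much lower cost. It leaves one GlcNAc per site, so the product may sit a hair above your E. coli standard.

In a PCR plate, heat about 15 µL of cleared supernatant with denaturing buffer for ten minutes at 95 °C. Cool, add reaction buffer and roughly 100 to 250 NEB units of enzyme, and incubate for an hour at 37 °C. Endo H likes pH 5 to 6, which suits the usual BMMY medium. Choose the MBP fusion, Endo Hf, because it runs near 70 kDa, while ordinary Endo H at 29 kDa could crowd your band.

Run only digested samples in the first pass, with the standard and a known positive, treated and untreated, on each gel. Then repeat the winners and ambiguous clones as pairs, saving PNGase F for the finalists.

Before switching, try six to eight clones you've already scored, including weak producers, with a few enzyme dilutions. Use twice the lowest dose that reproduces your calls. If weak clones vanish without concentration, keep a 30-minute TCA precipitation, which still lets you finish in a day.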